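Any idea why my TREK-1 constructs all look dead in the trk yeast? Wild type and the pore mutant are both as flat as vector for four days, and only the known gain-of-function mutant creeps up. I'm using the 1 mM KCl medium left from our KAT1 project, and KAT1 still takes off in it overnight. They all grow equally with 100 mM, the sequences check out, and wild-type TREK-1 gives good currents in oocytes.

My best bet is that 1 mM KCl is too stringent for your TREK-1. KAT1 opens readily at yeast's very negative membrane potential, whereas wild-type TREK-1 has low resting activity and passes little inward current. The creeping gain-of-function mutant suggests that some channel reaches the surface, but uptake is barely enough. A weak uptake route may rescue only just below the concentration where vector starts growing. That window varies between labs and channels, so check for it in your own medium.

Run vector, wild type, pore mutant and gain-of-function mutant at 1, 2, 3, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Wash the precultures twice in potassium-free medium, start at OD600 0.05, and follow them for four to five days at 30°C. Use the concentration that best separates wild type from the pore mutant while vector stays nearly flat.

Acidic medium is the next suspect, because external protons inhibit TREK-1 and KAT1 tolerates them well. Check the pH, and run the same series at pH 6.5 to 7, adjusting with arginine or Tris, since KOH adds potassium. If your medium uses ammonium sulfate, switch to arginine phosphate, because ammonium makes potassium limitation harsher.

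If neither helps, suspect low surface expression, which good oocyte currents don't exclude. Look at a GFP fusion. A faint signal calls for a stronger promoter or codon optimisation, while a bright ring around the nucleus indicates ER retention, for which 25°C is worth trying.

Should wild type still match vector, use the gain-of-function background to study loss of activity, and keep wild type for selecting activating mutations.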